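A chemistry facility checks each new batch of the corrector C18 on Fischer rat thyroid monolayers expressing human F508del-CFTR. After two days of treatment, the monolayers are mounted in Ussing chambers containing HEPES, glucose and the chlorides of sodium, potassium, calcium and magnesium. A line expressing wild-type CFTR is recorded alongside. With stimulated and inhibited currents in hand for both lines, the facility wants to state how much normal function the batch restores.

The usual calculation divides corrected current by wild-type current, assuming that bath effects cancel. This fails when an ingredient affects only the mutant, as phosphate does.

Inhibitor-sensitive current is I = N × Po × i, the product of channel number, open probability and single-channel current. Correctors raise N. Sodium-coupled phosphate uptake probably raises the mutant's Po, although that mechanism is unproven.

Let M and W be the corrected and wild-type currents with phosphate present. Rescue is then R = 100M/W. Without phosphate, M becomes M/f, where f exceeds one, while W stays essentially unchanged. The facility therefore measures:

100(M/f)/W = R/f.

The whole loss survives normalization. With lumacaftor, f can be around four in these cells, but that value cannot be borrowed for C18.

To obtain R, record again with 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ on both sides, replacing 4.9 mM KCl, at pH 7.4. Retain apical sodium, which the enhancement requires. Because the evidence is limited, determine f locally as I(with phosphate)/I(without), matching potassium, chloride and pH.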